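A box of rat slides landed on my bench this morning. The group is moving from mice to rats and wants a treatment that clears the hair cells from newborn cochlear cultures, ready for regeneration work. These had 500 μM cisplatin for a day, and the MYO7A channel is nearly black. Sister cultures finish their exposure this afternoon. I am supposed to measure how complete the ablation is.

Are those cells actually gone? In mouse explants, this exposure can nearly erase MYO7A from intact hair cells, probably by stalling translation. Staining largely returns a day after drug removal, which we would mistake for regeneration.

I can't assume rats behave alike, so I'll check. I'll add phalloidin and Hoechst, then count every bundle or cuticular plate with an unfragmented nucleus underneath, ignoring MYO7A brightness. The sisters get 24 hours in plain medium. If their staining rebounds while that count holds steady, the cells were there all along.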